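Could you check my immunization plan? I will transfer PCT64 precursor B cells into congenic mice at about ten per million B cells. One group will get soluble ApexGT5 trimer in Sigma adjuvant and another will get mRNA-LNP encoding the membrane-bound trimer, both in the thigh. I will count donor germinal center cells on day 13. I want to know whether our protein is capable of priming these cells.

Give the protein intraperitoneally. With precursors this rare, ApexGT5 in Sigma adjuvant barely primes from muscle, yet the same dose works intraperitoneally, so two thigh injections could make good protein look inactive.

Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject all 200 μL. Measure donor cells in splenic germinal centers and epitope-specific serum IgG. Leave the mRNA in the thigh, keep intramuscular protein as an extra route control, and judge your protein by the intraperitoneal group.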